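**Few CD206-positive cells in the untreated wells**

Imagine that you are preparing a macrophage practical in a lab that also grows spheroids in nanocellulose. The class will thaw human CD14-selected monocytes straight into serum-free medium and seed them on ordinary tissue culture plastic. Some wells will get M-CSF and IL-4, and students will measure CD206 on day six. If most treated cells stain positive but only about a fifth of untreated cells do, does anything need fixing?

**Diagnosis.** This is the expected pattern. About one in five untreated cells on plastic is CD206-positive, and the cytokines raise that to a clear majority.

**When the culture support matters.** Phosphorylated nanocellulose induces CD206 on human monocytes in serum-free 3D culture, reaching a level comparable to cytokine treatment on plastic. With cells embedded in that gel, you could not assume that high CD206 came from the added cytokines, or that wells without them were unstimulated. Your class's cells go directly onto plastic and never touch the spheroid gel. The ordinary untreated control is therefore valid, and no scaffold controls are needed.

**Procedure.**

1. Thaw and count the monocytes, keeping donors separate. About three donors will show the class how much people vary.
2. Seed 100,000 cells per well in a 96-well plate, in 200 µL of medium. Give every donor both treated and untreated wells.
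3. Include 50 ng/mL M-CSF in the treated wells from the start.
4. On day three, add 100 µL of medium to all wells, and supply IL-4 at 20 ng/mL to the treated ones.
5. On day six, collect both floating and attached cells. Harvest all wells in the same way so that recovery doesn't distort the comparison.
6. Stain with a viability dye and a CD206 antibody. Record live-cell yield and the positive fraction among live single cells.
7. Compare each treated sample with the same donor's untreated sample. Staining intensity ranges widely between individuals, so one person's cells make a poor baseline for another's.

**Action.** If the treated wells also stay low, make the routine checks on cell viability, cytokine stocks and antibody. If they rise clearly above the untreated wells, credit the rise to M-CSF plus IL-4 and run the practical unchanged.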